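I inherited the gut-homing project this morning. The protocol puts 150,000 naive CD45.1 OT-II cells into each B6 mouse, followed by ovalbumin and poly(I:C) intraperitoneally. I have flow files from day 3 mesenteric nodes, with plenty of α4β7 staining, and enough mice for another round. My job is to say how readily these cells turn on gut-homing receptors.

My instinct says that so many precursors would compete, making our percentage conservative. That is backwards: large transfers inflate day 3 α4β7 positivity, without detectably changing CXCR5+ frequency or relative egress.

I'll immunize recipients of 5,000, 50,000 and 200,000 cells alongside our usual dose, then take nodes on days 3 and 5. Subtracting the 5,000-cell percentage from each of the others, with confidence intervals, will estimate the excess. It should vanish by day 5, so agreement then cannot validate my existing files. Meanwhile, I'll label their phenotype dose-dependent.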